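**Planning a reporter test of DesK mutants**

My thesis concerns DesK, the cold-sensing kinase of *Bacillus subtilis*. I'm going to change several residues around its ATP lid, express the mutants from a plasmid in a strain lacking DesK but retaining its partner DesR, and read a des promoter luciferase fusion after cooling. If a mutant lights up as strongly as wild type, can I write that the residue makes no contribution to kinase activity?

**Best answer**

You would need to look at autophosphorylation first. Prepare wild-type DesK, your normal-looking mutants and a version lacking the phosphoaccepting histidine in the same way. Incubate equal amounts with [γ-32P]ATP at the same cool temperature, take matched time points, and compare the labeled bands on gels from separate preparations. For mutants with no reporter output, confirm that the protein is made.

The concern comes from CqsS in *Vibrio harveyi*. Its reporter identifies dead kinases, but some plasmid-expressed mutants give the complete wild-type response while their purified proteins yield consistently much weaker bands. That may or may not carry over to DesK, and running both assays is how you find out.

Why would a reporter overlook such a defect? For CqsS, the likeliest explanation is that a little kinase activity already produces the maximum response. Alternatively, the ATP concentration or membrane in living cells could make up for much of the weakness.

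If your mutant glows normally but labels poorly, write "impaired in vitro." Until you have the gel, claim only that reporter output is unchanged.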